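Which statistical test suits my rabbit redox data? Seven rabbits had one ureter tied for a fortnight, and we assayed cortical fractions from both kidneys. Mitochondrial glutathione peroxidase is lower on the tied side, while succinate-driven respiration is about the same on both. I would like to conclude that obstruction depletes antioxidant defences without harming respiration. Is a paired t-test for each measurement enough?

A paired test tells you whether the sides differ, but both of your conclusions need sham-operated rabbits, because:

Tied − untied = (tied − sham) − (untied − sham).

The untied kidney carries extra filtration and shares the injured animal's blood, so the last term need not be zero. In mice at 14 days, its succinate respiration can be substantially depressed, while its glutathione peroxidase can rise. Your matching respiration could therefore mean that both kidneys are impaired, and your apparent depletion could be an increase in the control. The mouse evidence is slim, and rabbits need their own check.

Set up a new cohort with concurrent shams, since shams added alone later would be confounded with batch. Prepare the three kidney groups together and match protein concentrations. For each endpoint, calculate all three differences with confidence intervals, pairing within rabbits. The untied kidney counts as normal only where its interval against sham rules out a meaningful change.

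Meanwhile, report the enzyme result as a difference between sides. For respiration, say that no difference was detected and that a bilateral effect remains possible.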